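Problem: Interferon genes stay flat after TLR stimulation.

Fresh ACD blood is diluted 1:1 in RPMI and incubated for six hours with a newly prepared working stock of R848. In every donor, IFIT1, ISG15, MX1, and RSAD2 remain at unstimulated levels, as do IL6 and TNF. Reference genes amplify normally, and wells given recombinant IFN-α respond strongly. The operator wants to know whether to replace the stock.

Likely cause: The agonist was probably misdiluted, degraded, or left out.

Reasoning: An intact agonist can fail to induce interferon in this preparation when it is an oligonucleotide, such as CpG-C or ORN-8L. These tend to induce inflammatory genes instead, although laboratories disagree and users should verify the pattern in paired blood and PBMCs. R848, however, is a small molecule that should induce both interferon and inflammatory genes in ACD blood. Ordinary reagent troubleshooting therefore applies. The IFN-α wells already show that the cells can respond and that the interferon assays work.

Action: Work through these steps.

1. Recheck the concentration units, dilution arithmetic, and plate map.
2. Confirm that the compound dissolved fully and was stored as directed.
3. Prepare a replacement from a fresh vial or a previously validated aliquot.
4. Titrate the suspect and replacement stocks in the same donor's blood, alongside vehicle and IFN-α wells.
5. Discard the suspect stock if only the replacement works. If neither works, review blood handling and incubation conditions.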